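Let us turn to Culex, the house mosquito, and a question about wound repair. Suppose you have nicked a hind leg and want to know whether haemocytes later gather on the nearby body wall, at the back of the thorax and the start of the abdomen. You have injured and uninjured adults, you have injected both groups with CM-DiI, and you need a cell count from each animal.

Mosquito flight muscle takes up CM-DiI once its fibres are broken. Open the body here, and you light up the tissue around your haemocytes, so you find fewer of them. You should therefore use the cuticle as your window. Chill the labelled insect, lay it whole on its belly, draw back the wings, and promptly count a fixed region from above without squashing the thorax. Do not assume the benefit is equally large in every species. In your Culex, check by dissecting the animals you have just scored, recounting, and looking for newly bright fibres.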